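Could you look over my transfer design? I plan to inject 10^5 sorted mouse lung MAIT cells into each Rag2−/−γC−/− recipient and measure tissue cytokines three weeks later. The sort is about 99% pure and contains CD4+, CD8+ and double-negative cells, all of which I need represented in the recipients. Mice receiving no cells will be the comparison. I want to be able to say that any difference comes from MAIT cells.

Add a cleanup, because conventional contaminants can reach about a tenth of T cells within a fortnight. Inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and on day 5 or 6, then stop. Treat the no-cell controls too. Although many MAIT cells carry these targets, their eventual frequency and subset split change little, while conventional T cells become undetectable. Carrying the target need not mean lasting loss from an expanding graft. Evidence is limited, so first compare MAIT counts and subsets in treated and untreated recipients.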